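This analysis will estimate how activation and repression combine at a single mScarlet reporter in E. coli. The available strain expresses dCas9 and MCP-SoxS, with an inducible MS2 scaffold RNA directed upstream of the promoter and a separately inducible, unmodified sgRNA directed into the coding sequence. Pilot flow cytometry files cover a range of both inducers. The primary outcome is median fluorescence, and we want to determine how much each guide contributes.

These readings reflect both DNA binding and guide loading onto shared dCas9. Unmodified sgRNA appears to load preferentially, suppressing activation even without a target, so direct comparisons could overstate repression.

We will therefore collect final data with the same MS2 scaffold on both guides, since downstream binding represses despite SoxS recruitment. We will compare neither, either and both guides induced, verifying repression.

Because published experience is mixed, we will also induce a targetless repressor. Any loss of activation will prompt lower guide expression before we estimate contributions.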